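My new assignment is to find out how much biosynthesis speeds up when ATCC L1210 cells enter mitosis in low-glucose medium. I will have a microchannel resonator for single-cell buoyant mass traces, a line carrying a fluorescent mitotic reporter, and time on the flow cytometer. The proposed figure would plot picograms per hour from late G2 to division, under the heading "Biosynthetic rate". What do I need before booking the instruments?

I need to change that heading. In this stock, mass accumulation peaks around prophase, roughly 15% above its late G2 peak, and swelling contributes. The rise occurs across nutrient conditions, so I should plan for it in low glucose. A matching translation signal would not rescue the heading. Translation really does rise, but EIPA, which inhibits swelling, removes the extra mass gain while leaving translation unchanged.

First, I will weigh cells about once a minute, untreated and in 10 µM EIPA. The drug goes in 1–4 hours before mitosis and stays throughout.

Second, I will confirm by volume or density that it suppresses swelling, and check that G2 growth is preserved. I will time mitotic entry with the reporter, since my clock must work when swelling is blocked.

Third, I will divide each cell's peak early mitotic rate by its peak late G2 rate. An average over mitosis would include the near halt in late metaphase and anaphase and could bury the rise.

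Fourth, I will give both conditions 10-minute O-propargyl-puromycin pulses, identify prophase cells, and normalise their signal to G2 cells. These cultures must cycle freely. Collecting cells by mitotic arrest would suppress both translation and mass accumulation.

It will be tempting to call the EIPA trace corrected biosynthesis, but I won't. Translation stays high when the rise disappears, so that trace could understate synthesis.

I expect the rise to vanish with translation intact. Should both fall in my hands, that run cannot settle the cause, and should the rise survive verified suppression of swelling, biosynthesis becomes more plausible. For the expected outcome, I will describe the excess as EIPA-sensitive and probably swelling-related. I am booking both instruments and replacing the proposed figure with two panels, one for buoyant mass accumulation and one for translation.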